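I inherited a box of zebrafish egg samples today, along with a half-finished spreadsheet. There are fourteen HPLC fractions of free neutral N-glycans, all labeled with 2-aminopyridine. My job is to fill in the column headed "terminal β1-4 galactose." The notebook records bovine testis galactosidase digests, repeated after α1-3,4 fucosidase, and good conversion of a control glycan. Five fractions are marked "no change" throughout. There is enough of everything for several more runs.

It is tempting to type "absent" five times, but what else would give no change? These eggs can put an extra β1-4 galactose on the galactose of Lewis x. The bovine enzyme fails on that cap despite its advertised specificity, and the fucosidase cannot work beneath it. Those five fractions could be rich in the very residue I am scoring. The control only tells me that galactose came off GlcNAc.

First, I need LC-MS compositions for every peak. I will fit [M+H]+ as 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.

Second, I will count hexoses, allowing three core mannoses and one galactose per antenna. Free egg glycans often have one core GlcNAc, so Hex5HexNAc3dHex2 fits two plain Lewis x antennae. Six or seven hexoses would make me suspect caps, although extra mannose or other branching could mislead me.

Third, I will digest aliquots with a β1-4-specific galactosidase beside inactive-enzyme controls, since even a shift with the bovine enzyme could mean β1-3. Before believing any negative, I must see my enzyme cut a known Galβ1-4Gal glycan. The pneumococcal enzyme might, but I do not know that yet.

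Fourth, resistant peaks get fucosidase and then galactosidase. Losing 146 and then 162 Da would support an uncapped, fucosylated antenna.

Fifth, survivors and partial products go to MS/MS. A Hex2HexNAc1dHex1 fragment would support a cap without giving its linkage. With a validated enzyme, I can remove the cap, then the fucose, then the inner galactose, confirming each loss. Without one, I need authentic standards or methylation analysis and NMR.

Finally, I will write "present" where specific digestion or structural evidence shows the residue. "Absent" needs every peak cleared by composition, structure, or digests validated on capped and fucosylated antennae. The other cells will say "resistant, unresolved."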